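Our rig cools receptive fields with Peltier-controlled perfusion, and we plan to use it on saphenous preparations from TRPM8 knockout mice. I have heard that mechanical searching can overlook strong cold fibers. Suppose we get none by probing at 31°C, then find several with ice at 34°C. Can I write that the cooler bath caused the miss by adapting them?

No. Probing can indeed miss these mechanosensitive fibers, which activate near 32°C and fire about threefold more spikes than ordinary responders. Prior adaptation is only a candidate explanation, alongside their being too uncommon to land in your sample, and your comparison changes search and temperature together.

Run probing and non-contact ice on the same filaments at 33–35°C. Then program ramps from 34°C and 30°C for each strong unit, counterbalancing their order. If the cooler start removes the strong response, redo your cool-bath prevalence sample. For now, report the extra fibers and offer both explanations as possibilities.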